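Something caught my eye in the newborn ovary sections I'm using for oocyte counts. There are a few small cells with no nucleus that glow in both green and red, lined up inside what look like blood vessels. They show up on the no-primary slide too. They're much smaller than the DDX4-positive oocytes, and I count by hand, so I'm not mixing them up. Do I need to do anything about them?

No, you can carry on counting. Those are almost certainly red blood cells, which are small, lack nuclei, sit in vessels and autofluoresce in both green and red, especially after aldehyde fixation. Seeing them on the no-primary slide confirms that the glow isn't coming from your DDX4 antibody.

Since you count by hand and can easily tell them from oocytes, they won't affect your numbers, and there's no reason to restain or add a quencher. Just keep to your usual rule, such as counting only DDX4-positive cells with a visible nucleus.

If they appear in a figure, identify them in the legend as autofluorescent erythrocytes, and keep a no-primary image taken at the same settings. Should you later automate the counts or measure intensity, exclude them by size and lack of nuclear staining.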